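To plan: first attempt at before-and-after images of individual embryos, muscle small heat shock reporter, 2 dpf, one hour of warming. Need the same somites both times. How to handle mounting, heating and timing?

I'll mount twice, with brief anaesthesia for each image, and keep the embryos awake and free for heating and recovery. Mild heat appears to induce the hspb11 reporter through increased muscle activity, so tricaine during just the heating hour can abolish its response. Other muscle small heat shock reporters may differ, so I'll check mine in the pilot.

For the baseline, I'll dechorionate about 20 carriers, anaesthetise in 160 mg/l buffered tricaine and mount left side down on glass in 0.8% low-melt agarose. The agarose should cool to about 30 °C first, so that mounting isn't itself a heat shock. I'll centre on the five somites around the cloaca and take a 10x stack plus a brightfield reference, leaving plenty of room for the signal to rise. Then I'll free each embryo with fine forceps, rinse it and give it a numbered well for 30 minutes, checking that it swims when touched.

Twelve will go into individual numbered tubes of prewarmed E3 without tricaine in a 37 °C water bath for the hour, with a probe in a spare tube. The other eight get identical handling at 28 °C. Afterwards, all return to their wells at 28 °C.

With baselines at 09:00 and heat from 11:00 to 12:00, I can remount at 17:00, allowing five hours for the reporter to accumulate and mature. I'll keep the same side, order and settings, then compare background-subtracted after/before ratios with the controls. Keeping the embryos overnight allows another look if the signal is slow.

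A day or two beforehand, I'll practise unmounting on spares and heat unmounted groups with and without tricaine, each with an unheated control, checking at 3, 5 and 24 hours to settle the timing. If induction is weak in awake embryos, I'll try 38 °C. If unmounting damages them, I'll image in open agarose grooves instead. Staying mounted on a heated stage is only worthwhile if I need a continuous time course, and I'd wash out the tricaine before heating and first check that it matches the water bath response.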